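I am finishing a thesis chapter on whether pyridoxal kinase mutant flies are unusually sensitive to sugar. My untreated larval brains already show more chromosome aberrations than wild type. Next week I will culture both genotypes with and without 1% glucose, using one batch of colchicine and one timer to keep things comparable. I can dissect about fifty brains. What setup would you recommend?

Put 1.7 mM tyrosine in all four groups from the moment incubation starts. Matching the drug and timing will not match the arrest, because glucose makes approximately 40% of mutant mitoses retain spindles in colchicine. Expect tyrosine to bring that down to about a fifth. Pyridoxal phosphate would help too, but it reduces breakage and would make you underestimate sugar sensitivity.

Warm 0.7% NaCl to dissolve the tyrosine (0.31 mg/mL final), then cool it and supplement with 10% fetal bovine serum. Culture each group in 2 mL at 25°C. Add colchicine to 10 µM after 2.5 hours, wait another 90 minutes, then swell in hypotonic solution and fix.

Allow eight brains and about 800 metaphases per group, expressing each brain's result as 100 × aberrations / metaphases. Spend eight more on mutants in glucose without tyrosine, since its apparent lack of effect on breaks rests on little evidence. Use the remainder for tubulin staining to see how many spindles persist, especially as the benefit is known for just one allele.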